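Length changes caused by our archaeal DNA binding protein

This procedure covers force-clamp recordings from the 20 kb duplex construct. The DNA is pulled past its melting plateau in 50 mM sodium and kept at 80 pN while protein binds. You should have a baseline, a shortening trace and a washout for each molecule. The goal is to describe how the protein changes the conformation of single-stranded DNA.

Most people first divide the shortening by the number of bound proteins. That can greatly overstate compaction, because the melted complement is usually still present, and protein may recruit it to carry half the load.

1. Fit bare single-stranded DNA to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S), since elasticity depends on buffer. Start from L = 0.565 nm/nt, p = 0.72 nm and S = 800 pN, fixing kT = 4.11 pN·nm.

2. Compare your amplitude with x(80) − x(40), about 0.05 nm/nt, which load sharing alone can produce. Agreement points indirectly to coupling, and a lower value does not exclude it.

3. Repeat under identical conditions with both beads on one strand and the complement digested, checking the bare fit first. This removes the second load path.

4. Calculate occupancy at concentration c as c/(c + koff/kon), taking koff from washout and kon = (kobs − koff)/c from binding. If occupancy is high, the missing shortening depended on the complement.

5. Describe conformation from single-strand data at several forces, because 80 pN suppresses compaction.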